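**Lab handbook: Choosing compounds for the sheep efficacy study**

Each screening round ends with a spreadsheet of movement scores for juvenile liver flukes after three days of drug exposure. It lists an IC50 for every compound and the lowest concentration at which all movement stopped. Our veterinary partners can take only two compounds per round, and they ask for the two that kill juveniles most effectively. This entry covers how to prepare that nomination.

1. Head the existing ranking "motility inhibition". It cannot rank killing, because fully immobilised juveniles can survive for days at roughly a thousand times the IC50.
2. Keep weaker inhibitors in contention, since they may kill better than the most potent ones.
3. Retest candidates at matched doses, then stain with fluorescein diacetate and propidium iodide alongside solvent and killing controls. This separates viable (green) from dead (red) flukes independently of movement.
4. Nominate on confirmed deaths. Until you have those counts, tell the partners that killing is undetermined.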